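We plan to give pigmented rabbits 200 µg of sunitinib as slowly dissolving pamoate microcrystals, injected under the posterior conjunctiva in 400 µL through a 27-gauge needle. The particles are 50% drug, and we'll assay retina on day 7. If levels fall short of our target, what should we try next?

Look first at how widely you are spreading that dose. Spreading a depot increases its contact with whatever carries drug away, as well as with the tissue you want to reach. Your bleb will cover plenty of sclera, but probably also feeds more conjunctival blood vessels and lymphatics. Low levels could make you abandon an adequate formulation.

With these crystals, a small, concentrated injection can put several times more drug in the retina than a large, dilute one, although the evidence is limited. So keep the dose and cut the saline. If 80 mg/mL solids passes your needle, 200 µg fits in 5 µL. Assay what leaves the tip, since settling and dead space matter at that scale. Then run it beside the 400 µL injection, with equal drug and excipient masses, recording any reflux.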